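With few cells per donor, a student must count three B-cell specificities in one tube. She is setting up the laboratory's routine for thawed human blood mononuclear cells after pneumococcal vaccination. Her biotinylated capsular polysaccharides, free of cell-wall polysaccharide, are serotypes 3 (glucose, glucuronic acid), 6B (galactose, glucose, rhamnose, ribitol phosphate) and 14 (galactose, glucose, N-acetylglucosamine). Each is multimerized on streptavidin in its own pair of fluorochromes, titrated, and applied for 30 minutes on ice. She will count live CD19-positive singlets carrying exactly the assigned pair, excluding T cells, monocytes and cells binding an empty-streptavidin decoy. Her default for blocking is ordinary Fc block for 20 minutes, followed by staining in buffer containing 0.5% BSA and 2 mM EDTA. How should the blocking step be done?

I need to know what, besides a specific B-cell receptor, could bind these probes. Dual colours remove fluorochrome binders and the decoy removes streptavidin binders, but anything recognizing the polysaccharide itself would give exactly the assigned pair.

Cell-wall polysaccharide is absent, so shared phosphocholine reactivity is dealt with. CD22 and other Siglecs need sialic acid, which none of these capsules contains. C-type lectins need calcium, which the EDTA removes, and monocytes are excluded anyway. Galectins need no calcium, and serotype 14 has lactosamine-like units, so some background is conceivable there. However, I would expect broad, dim staining, and blocking with lactose could compete with genuine serotype 14 receptors. I would not add it speculatively.

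Donor antibody held on Fc receptors could also capture probe, but B-cell FcγRIIb binds monomeric IgG weakly, and thawing and washing should remove most of it.

That leaves the block itself. Fc block normally protects staining with monoclonal antibodies, where the specificities within the blocking reagent are irrelevant. Here the probes are bacterial antigens against which most adults have antibodies. Some ordinary human Fc blocks are pooled human IgG, which I would expect to contain antibodies to all three capsules. Left in the tube, these could mask a small, titrated dose of probe or form complexes that attach to FcγRIIb on unrelated B cells. Those cells would carry the correct pair and be decoy-negative. I don't know which formulation she has, but choosing a defined one removes the risk at little cost and uses no extra cells.

She should keep the 20-minute block and the BSA/EDTA buffer, making sure that the reagent is a recombinant Fc fragment or a monoclonal receptor blocker, with no pooled human IgG or serum. No additional blocking step is needed.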